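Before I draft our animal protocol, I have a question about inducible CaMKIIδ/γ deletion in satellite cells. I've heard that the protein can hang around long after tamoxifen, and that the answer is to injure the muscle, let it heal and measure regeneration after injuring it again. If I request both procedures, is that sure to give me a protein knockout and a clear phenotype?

No, although it is the first option to try under the right conditions. CaMKII can last three months after tamoxifen in quiescent satellite cells. In young female knockouts, myoblasts cultured after one injury contain less of it than Cre-negative controls, and gastrocnemius fibers are roughly 10–15% smaller in area two weeks after reinjury. Culture itself may contribute to that protein drop, however, and a deficit after two injuries doesn't tell you that one would have missed it.

You can find out where you stand by sorting cells from an uninjured and a once-regenerated leg of each test knockout, alongside controls. Assay protein and recombination immediately, and remedy inefficient deletion or a dirty sort before going further. If the resting cells already lack CaMKII and your question doesn't require its loss from fibers, one injury will do.

Write the second injury into your protocol as a conditional pilot, eight weeks after the first and compared with a single injury. Use it if well-recombined cells shed the protein only after regeneration.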